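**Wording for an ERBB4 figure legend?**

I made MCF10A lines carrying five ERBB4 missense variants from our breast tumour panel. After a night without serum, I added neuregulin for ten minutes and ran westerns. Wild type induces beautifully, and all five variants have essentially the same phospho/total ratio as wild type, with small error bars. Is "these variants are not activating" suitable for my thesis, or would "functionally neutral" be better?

**Best answer**

Neither is supported. Write "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested". Even strongly transforming variants can look ordinary in your protocol, and small error bars won't protect you from that. Their extra phosphorylation can emerge after days without EGF.

To find out:

1. Thaw early passages and check expression. Plate thinly, including wild type, vector and S303F as a known activator.
2. A day later, wash and remove EGF. Keep 10% serum and everything else.
3. From then on, grow each line with and without 50 ng/mL neuregulin-1β, on one feeding schedule.
4. Eight days after the switch, blot phospho-ERBB4, total ERBB4 and a loading control. Express each phospho/total ratio relative to wild type in that condition.
5. In the same media, run 96-well plates at 2,000 cells per well, comparing day 8/day 0 viability with wild type.

Reproducibly raised phosphorylation earns "activating", especially if growth agrees. No fold cutoff or optimal duration is established, so check that S303F separates before interpreting negatives. Then retest those in IL3-deprived Ba/F3 cells.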